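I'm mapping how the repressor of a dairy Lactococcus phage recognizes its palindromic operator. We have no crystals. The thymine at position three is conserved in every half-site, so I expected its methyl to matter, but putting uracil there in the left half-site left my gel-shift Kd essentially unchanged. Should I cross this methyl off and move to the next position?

A Kd reflects net binding energy, so a lost contact can go unnoticed if the complex rearranges to offset it. The precedent is limited, but check before moving on.

In 60-base-pair operators, change only the left position three, and measure C:G against 5-methyl-C:G alongside your existing pair. Then compare DNase I patterns of the thymine, uracil and methylcytosine operators, first naked and then saturated with repressor. Right-half protection confirms occupancy. Repressor-dependent cuts unique to uracil make its Kd unreliable as a measure of the methyl, while methylcytosine rescue with ordinary protection argues for recognition.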